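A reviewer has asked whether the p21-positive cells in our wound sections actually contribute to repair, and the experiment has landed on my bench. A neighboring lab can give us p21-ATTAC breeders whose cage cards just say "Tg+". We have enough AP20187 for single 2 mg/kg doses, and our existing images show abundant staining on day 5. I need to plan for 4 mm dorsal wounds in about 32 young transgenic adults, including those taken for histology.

I should breed homozygotes and inject them shortly before wounding. Taking any positive mouse and treating on day 5 would give me two ways to miss a real effect. One copy probably provides too little caspase at this dose. Also, the wound margin produces p21 from existing mRNA within 1.5–3 hours, and the cells' main contribution seems to come well before our day 5 images.

First I have to learn what "Tg+" means for each breeder. I'll run genomic qPCR for the transgene and a reference gene, calibrating to a known heterozygote. A 2^(−ΔΔCt) around one indicates a heterozygote, and around two indicates a homozygote.

That determines the breeding. To get 32 homozygotes, I need 32 pups from homozygous pairs, about 64 from homozygote-by-heterozygote pairs, or about 128 from heterozygous pairs. A wild-type mate would give me none.

Both drug and vehicle groups will be homozygous. I'll add drug-treated wild types to catch effects of AP20187 itself, and budget for a separate cohort injected on day 3 to test timing.

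I'll photograph every day, express area as a fraction of day 0, and specify days 1–3 as the main comparison in advance. Early sections will give me epidermal tongue lengths.

At about 24 hours I'll check depletion with an antibody to p21, as the transcript is present even without injury. Keratinocytes may persist while dermal cells disappear, so I'll count the layers separately and credit only a population that actually falls.

For independent support, I'll compare UC2288 at 10 mg/kg on days 0–2 with the same treatment on days 3–5.

The case for homozygotes rests on few animals, and not every lab sees the same thing. Staining some treated heterozygotes alongside will show whether dosage matters in our hands. Without verified depletion, I'll report any null result as inconclusive.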